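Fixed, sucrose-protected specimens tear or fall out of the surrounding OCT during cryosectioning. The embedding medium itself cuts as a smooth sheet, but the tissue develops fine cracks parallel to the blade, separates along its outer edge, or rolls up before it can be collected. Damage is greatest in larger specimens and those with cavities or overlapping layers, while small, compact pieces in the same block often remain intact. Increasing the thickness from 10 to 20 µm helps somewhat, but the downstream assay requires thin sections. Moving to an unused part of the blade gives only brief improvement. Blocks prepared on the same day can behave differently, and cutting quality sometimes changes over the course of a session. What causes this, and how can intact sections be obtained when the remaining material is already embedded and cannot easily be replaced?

The likeliest cause is tissue that is too cold and brittle, combined with poor bonding to the OCT. Fine parallel cracks suggest cold or vibration, while separation at edges and cavities points to leftover sucrose solution or trapped air. Variable infiltration explains differences between blocks, and temperature drift explains changes during a session.

Using your least valuable block, equilibrate for 30 minutes at −20 °C, tighten the clamps and fit a new blade. Warm in 2 °C steps, cutting slowly at 10 µm. If cracks disappear, temperature was responsible. If the tissue instead smears or bunches, go towards −25 °C, as sucrose-rich tissue often needs. Adjust the anti-roll plate and collect promptly.

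If edges still separate, spread a little OCT into exposed gaps, refreeze and retrim. Tape transfer is the best fallback for hollow or layered pieces, provided your assay tolerates the adhesive and slide.

As a last resort, trim away the OCT and thaw one fixed specimen in cold 30% sucrose. Infiltrate with equal parts sucrose solution and OCT for several hours to overnight at 4 °C, using gentle vacuum for cavities. Blot, soak in pure OCT for an hour and freeze rapidly. Thawing risks morphology and RNA, so check that specimen in your assay before treating the rest.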